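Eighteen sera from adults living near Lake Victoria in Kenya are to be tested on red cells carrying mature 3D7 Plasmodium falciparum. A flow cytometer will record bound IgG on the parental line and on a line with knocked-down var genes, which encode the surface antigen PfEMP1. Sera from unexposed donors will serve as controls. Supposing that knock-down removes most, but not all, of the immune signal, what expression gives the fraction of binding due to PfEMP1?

Measure a second baseline before calculating any fraction. Use a matched knockout of SBP1, a protein that transports PfEMP1, or else a mildly trypsinized knock-down. The need follows from what each reading contains.

Raw fluorescence combines red cell background, nonspecific binding to infected cells, and immune binding. Subtract the uninfected cells' geometric mean from the infected cells' to remove the first. Subtract that preparation's mean with unexposed sera to remove the second. Call what remains P for the parent, K for the knock-down and T for the second baseline.

Write P = A + B, where A is binding to PfEMP1 and B is binding to everything else. The desired fraction is (P − B)/P. The obvious substitution is B = K, but B = T is also a candidate, and they disagree. In 3D7 with Kenyan adult sera, K is about twice T. The resulting fractions differ by

(P − T)/P − (P − K)/P = (K − T)/P,

which is roughly 0.1 to 0.2. If K − T is leftover PfEMP1, as seems likely, the higher fraction is nearer the truth. If it is another antigen depleted from the second baseline, the lower is nearer. Favoring the higher therefore requires testing the knock-down for PfEMP1-specific staining or adhesion.

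To obtain T without a knockout, take intact cells of both lines at the pigmented trophozoite stage. Hold them at 37 °C for 15 minutes in PBS with and without 10 µg/mL TPCK-treated trypsin. The dose matters because 1 mg/mL also cleaves RIFINs, antigens that belong in B. Stop with trypsin inhibitor, wash, and stain for IgG using reactive and unexposed sera at 1:10.

An unchanged parent makes the digestion uninformative, so check the enzyme. When only the parent drops, retain K as a conservative baseline. When T is below K, report the interval from (P − K)/P to (P − T)/P.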